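A hasty reader of a pull-down blot might dismiss a protein that comes down with its partner but cannot capture that partner in return. Yet real members of membrane complexes often work in just one direction, possibly because a tag is buried. Whenever a convenient trait becomes compulsory, genuine cases without it disappear.

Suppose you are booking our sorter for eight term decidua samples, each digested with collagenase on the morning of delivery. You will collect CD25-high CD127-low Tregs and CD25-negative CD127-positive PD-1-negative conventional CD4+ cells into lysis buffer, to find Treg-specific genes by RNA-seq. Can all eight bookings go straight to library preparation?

We recommend pilot sessions first, because these gates also make optional traits compulsory. Low CD127 is your reverse pull-down: some real decidual Tregs fail it. Meanwhile, the conventional gate excludes PD-1-high FOXP3-negative cells, which are probably conventional effectors. With mostly resting cells as the comparison, shared activation genes can look Treg-specific, however many donors you add.

Results vary between labs, so schedule several donors for a check. Gate Tregs as CD25-high CD26-low regardless of CD127. Gate conventional cells as CD25-low/intermediate regardless of PD-1, leaving a gap between the gates. Surface-stain a spare, identically digested aliquot, then fix it and stain for FOXP3 and Helios. Compare the old and new Treg gates for purity and for the share of all double-positive CD4+ cells captured. Book the sequencing sorts once those boundaries are settled, and keep CD25/CD127 gating for any matched blood.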